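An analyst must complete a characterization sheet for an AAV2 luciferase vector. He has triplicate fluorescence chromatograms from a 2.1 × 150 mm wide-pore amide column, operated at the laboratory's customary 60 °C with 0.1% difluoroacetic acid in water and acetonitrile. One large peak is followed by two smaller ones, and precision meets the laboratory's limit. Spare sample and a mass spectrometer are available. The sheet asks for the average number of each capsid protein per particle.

**1. Are the existing chromatograms enough to complete the sheet?**

No. He needs a run near 25 °C. This separation, amide-HILIC, depends on partitioning into a water-rich layer, a process considered exothermic. A hot column retains the proteins less strongly and crowds VP1 into VP2. Their apparent ratio can drop by around half, enough to reverse their ranking. Good precision, three visible peaks and a stable VP3 value do not exclude this error.

**2. How should he collect better data?**

He should equilibrate at 25 °C, load at 85% acetonitrile, and try a gradient from 64.5% to 58.5% over 21 minutes at 0.1 mL/min. The proteins will emerge later than he is used to.

He should then run the same sample at 45 and 60 °C and select the temperature by VP1/VP2 resolution, also examining recovery and carryover. Opposite movements in VP1 and VP2 with little change in their sum point to overlap. This check matters because 25 °C has only slender support and is not a proven optimum for every column.

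VP3 should come first, followed by VP1 and then VP2. A minor peak between VP3 and VP1 gets its own integration, as it is probably modified VP3.

**3. How does he calculate, verify and report the numbers?**

He applies copies = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), in which A is peak area and W is the protein's number of tryptophans. This approximate correction reduces AAV2's VP1:VP2 ratio by about a fifth, but it cannot recover area assigned to the wrong peak.

Next he identifies proteoforms by deconvoluted intact mass spectrometry, adds their extracted ion areas for each protein, and scales the totals to 60. Mass distinguishes proteins even when they coelute, though its ratios can drift with temperature too. He reports both sets as estimates, with the temperature stated. Should overlap persist and the mass check fail, he enters one combined value for VP1 and VP2.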